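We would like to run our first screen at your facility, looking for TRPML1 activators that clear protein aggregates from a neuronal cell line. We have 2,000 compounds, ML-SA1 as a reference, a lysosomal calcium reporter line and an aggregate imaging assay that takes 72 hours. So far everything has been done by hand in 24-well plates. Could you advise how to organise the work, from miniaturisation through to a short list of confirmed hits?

I would screen all 2,000 compounds with the calcium reporter and reserve the 72-hour assay for the hits, since calcium is faster and closer to the target.

First, allow about a month to move both assays into 384-well plates. Optimise density (try 3,000 to 10,000 cells per well, fewer for 72 hours), coating and DMSO tolerance, then run ML-SA1 dose curves. Aim for a Z′ around 0.5 or better on three separate days. Check early that ML-SA1 clears aggregates, with Torin 1 as an autophagy control, and fill the outer wells with buffer for long incubations.

Pilot one plate, then screen at 10 µM in duplicate on different days, which takes about 14 plates with 32 DMSO and 32 ML-SA1 wells each. Record a baseline and read through compound addition, using calcium-free buffer to exclude influx. Imaging in batches works if a kinetic plate reader is unavailable.

Retest the best 40 to 60 in eight-point dose curves, removing compounds that fluoresce in reporter-free cells or still work in TRPML1 knockouts. Start making that line now, or use the inhibitor ML-SI3 as a less definitive substitute.

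Take 10 to 20 into the aggregate assay, counting live cells because toxicity can mimic clearance. Confirm the best three to five using fresh powder, loss of clearance without TRPML1, and LC3 flux with and without bafilomycin.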